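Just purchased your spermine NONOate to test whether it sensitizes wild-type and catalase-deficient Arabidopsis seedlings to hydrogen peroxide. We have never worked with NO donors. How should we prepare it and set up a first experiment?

Dissolve it in ice-cold 10 mM NaOH, where it is relatively stable, and dilute it into buffer only when treating. At pH 7.4, its half-life is about 40 minutes at 37 °C and roughly four hours at room temperature. Release is much faster in ordinary pH 5.7 plant medium.

1. Store the solid dry and dark at −80 °C, and make a 50 mM stock on the day.
2. Equilibrate five- to seven-day-old seedlings in liquid half-strength MS with 20 mM HEPES at pH 7.4, using about ten per well and three wells per condition.
3. Test 0, 0.5, 1, 2, 5 and 10 mM peroxide to find a mildly damaging dose for each genotype.
4. Compare NaOH vehicle, 100 µM donor, peroxide and both, adding donor 30 minutes before a three-hour peroxide exposure. Keep donor wells on a separate plate because NO spreads.
5. Include peroxide plus spent donor, left in pH 7.4 buffer at 37 °C overnight, since spermine and nitrite are biologically active.
6. Rinse, transfer to agar, and score new root growth and bleaching after three days.

Keep lighting modest and identical, as bright light alone stresses catalase mutants. NO can also protect plants, so try 25 to 500 µM donor before ruling out sensitization.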